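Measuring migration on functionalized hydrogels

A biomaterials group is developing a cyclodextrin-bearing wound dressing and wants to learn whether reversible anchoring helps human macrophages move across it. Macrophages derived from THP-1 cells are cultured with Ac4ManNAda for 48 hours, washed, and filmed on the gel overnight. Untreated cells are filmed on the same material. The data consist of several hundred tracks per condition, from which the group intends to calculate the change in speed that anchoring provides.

Only one of these populations has spent two days exposed to adamantane, which can itself change how macrophages move. In mouse RAW 264.7 cells, labeling at 400 µM raises migration, F-actin and CD86 about as much as lipopolysaccharide (LPS) does, without cyclodextrin. Whether THP-1 cells respond similarly must be tested.

The essential addition is a gel of matched stiffness lacking cyclodextrin. Using one labeled batch, calculate the anchoring effect as speed on cyclodextrin gel minus speed on plain gel. Preblocking the cyclodextrin with amantadine should shrink this difference. Rinse away excess blocker, since it too can stimulate cells. Separately, calculate the activation effect as labeled minus unlabeled speed on plain gel.

To trace any activation, treat cells in ordinary dishes with vehicle, the full reagent, amantadine or adamantanecarboxylic acid (up to 800 µM), fivefold ManNAc, or equimolar Ac4ManNAc. Include LPS (100 ng/mL, 24 hours) and check the other reagents for endotoxin. Express CD11b, CD86 and phalloidin signals as ratios to vehicle. If free adamantanes raise them while tagless sugars do not, the cage is the likely cause.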